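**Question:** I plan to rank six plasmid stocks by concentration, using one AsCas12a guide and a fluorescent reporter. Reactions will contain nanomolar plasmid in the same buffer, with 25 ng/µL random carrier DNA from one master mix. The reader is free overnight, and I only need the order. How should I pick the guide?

**Best answer:** Your enzyme has many possible partners besides the intended one, and whatever ties up a shared supply weakens the wanted signal. On test strips, surplus detector antibody can fade the line, probably by covering sites that the capture antibody needs.

Carrier DNA likewise delays Cas12a, even when guides have equally many partial matches. Purine-rich, low-GC seeds (the first eight spacer bases) tend to suffer least, and uracil-rich ones most. That can spoil comparisons between guides.

You, however, have one guide facing identical carrier in every well. It may well be slowed, but more plasmid will still give an earlier signal. Pick a specific guide beside a suitable PAM as usual, run triplicates, subtract no-target controls, and rank the stocks by time to half of the plateau.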